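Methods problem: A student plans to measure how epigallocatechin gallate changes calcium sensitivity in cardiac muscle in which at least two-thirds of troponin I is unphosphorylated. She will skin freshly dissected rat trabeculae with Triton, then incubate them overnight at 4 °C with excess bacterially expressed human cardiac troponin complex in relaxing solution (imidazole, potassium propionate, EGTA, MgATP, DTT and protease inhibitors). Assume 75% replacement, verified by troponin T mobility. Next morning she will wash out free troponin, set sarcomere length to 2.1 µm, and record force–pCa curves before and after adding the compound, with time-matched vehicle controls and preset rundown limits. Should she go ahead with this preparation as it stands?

Bacterial troponin starts out unphosphorylated, so 75% replacement meets the two-thirds requirement even if all the remaining rat troponin I is phosphorylated. The margin in that case is only about eight percentage points, though. Phosphorylation of one in nine incorporated molecules would use it up.

The mechanical design gives me little concern. Sarcomere length is fixed, paired curves control for differences between trabeculae, and vehicle controls and rundown limits cover drift. Human troponin in a rat lattice is present on both sides of the comparison.

What I cannot assume is that the troponin stays unphosphorylated until morning. It spends the night with freshly skinned tissue and MgATP, with protease inhibitors but no kinase inhibitor. Triton removes membranes and much soluble protein, yet some kinases, including anchored PKA, remain associated with myofilaments, and troponin I is an excellent PKA substrate. EGTA does not stop that enzyme. Cold and the loss of cAMP should slow it considerably, and residual phosphatases may oppose it, but the incubation lasts many hours and little conversion is needed. Excess free troponin is no guarantee either, because the incorporated molecules are those nearest any retained kinase.

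I do not know the net rate in this preparation, so I cannot say that the threshold will be crossed. However, troponin T mobility would report the same successful exchange either way. She could obtain clean, reproducible curves and assign the compound's effect to the wrong phosphorylation state, which is the defining condition of her experiment.

That risk is credible enough that I would not use the preparation as it stands. She should include a PKA inhibitor such as PKI peptide during skinning and exchange, washing it out with the free troponin, and confirm by Phos-tag analysis of identically treated trabeculae that at least two-thirds of troponin I is unphosphorylated before starting the force series.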